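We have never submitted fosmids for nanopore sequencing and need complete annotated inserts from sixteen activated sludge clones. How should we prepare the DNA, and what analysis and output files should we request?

I'd send sixteen separate preps to a whole-plasmid nanopore service, using its large-construct option with one barcode per clone. Tell them to expect circles of about 40 to 50 kb, and supply the vector sequence. Ask for at least 50 to 100x coverage, current R10.4.1 chemistry and super-accuracy basecalling.

Streak each clone on 12.5 µg/mL chloramphenicol and grow an uninduced starter from one colony. For a CopyControl vector in EPI300, dilute it 1:10 into 10 to 20 mL of selective LB with induction solution or 0.02% arabinose, and shake hard for five hours at 37°C. For single-copy vectors, grow 100 to 250 mL and do a midiprep.

Use an alkaline lysis kit suitable for large constructs, with extra buffer for these volumes. Mix by inversion, keep lysis under five minutes and elute in 10 mM Tris at 60°C. Aim for 1 to 2 µg at 50 ng/µL or more by Qubit, with A260/280 near 1.8, subject to the provider's requirements. NanoDrop often overestimates these preps. Check a digest on a gel, and treat with Plasmid-Safe DNase if there is a heavy chromosomal smear. Trying two clones first can save repeating all sixteen.

Request host read removal, assembly and polishing into one circle per clone with the vector retained, followed by vector removal at the cloning junctions. Have them count backbones before trimming, since a circle can carry two unrelated inserts separated by two vector copies. If reads spanning each copy confirm this, annotate the inserts separately. Annotation should use Bakta or Prokka, since default plasmid annotation misses most environmental genes. For each clone, get the raw FASTQ, FASTA files of the circle and insert, GenBank and GFF3 annotations, protein FASTA, a BAM alignment, and coverage and read-length plots.

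Accept an insert as complete when it has both vector junctions, even coverage and a size matching your digest. Ask them to flag mixed clones and uncertain bases, because homopolymer errors can create false frameshifts. Sanger sequencing will settle any in important genes, while Illumina polishing is better if there are many.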